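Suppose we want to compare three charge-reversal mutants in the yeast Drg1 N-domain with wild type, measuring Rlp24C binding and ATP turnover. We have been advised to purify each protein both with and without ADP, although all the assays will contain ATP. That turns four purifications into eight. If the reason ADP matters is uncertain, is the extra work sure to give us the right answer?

It reliably exposes dependence on ADP during purification, whatever the mechanism, but cannot identify which preparation represents the cell.

Write a reading as S(protein, purification). Dividing mutant by wild type cancels purification only if it scales both equally. In Drg1 it does not: ADP purification lowers wild-type binding signal yet can restore a mutant's binding, despite assay ATP. Each condition c therefore needs its own ratio, R(c) = S(mutant, c)/S(wild type, c).

Purify all four proteins without nucleotide and with 1 mM ADP throughout, and report both labeled ratios for each measurement.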